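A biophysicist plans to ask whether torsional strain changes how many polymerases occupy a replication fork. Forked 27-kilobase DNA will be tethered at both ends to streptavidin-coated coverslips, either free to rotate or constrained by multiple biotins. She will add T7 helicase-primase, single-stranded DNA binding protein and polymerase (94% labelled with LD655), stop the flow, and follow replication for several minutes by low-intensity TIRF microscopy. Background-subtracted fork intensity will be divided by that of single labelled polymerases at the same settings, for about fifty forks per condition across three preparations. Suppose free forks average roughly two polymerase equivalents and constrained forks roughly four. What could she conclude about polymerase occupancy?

I first want to know whether a fork could become twice as bright without gaining polymerases. TIRF excitation falls with height, so constrained DNA might glow more if it sat closer to the glass. With a decay depth of roughly 100 to 150 nm, though, doubling would require an average drop of roughly 70 to 100 nm. Both constructs are tethered at both ends and already lie near the surface, so I would expect a much smaller difference. Calibration against single polymerases might shift the absolute counts somewhat, but it largely cancels between conditions.

Next I consider dark molecules. Labelling at 94% turns two and four into about 2.1 and 4.3, leaving the ratio unchanged. LD655 is photostable and the illumination is gentle, so selectively bleaching half the signal at free forks seems implausible.

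Then I wonder whether the constrained DNA really stays constrained, since one nick ahead of the fork makes a swivel. Nothing described here, with weak excitation of a protein-bound dye, should cause extensive nicking. Any molecules already nicked would behave like free ones and shrink the difference, so they cannot explain it.

I think she can conclude that torsional constraint roughly doubles average polymerase occupancy at the fork, from about two to about four. That counts polymerases within the diffraction-limited fork spot, whether held on the helicase or on nearby DNA, and does not imply that all four are synthesising at once.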